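Apparatus can take up molecules that it is only supposed to carry or support.

Nicotine from consecutive heated-tobacco sticks reaches an analyser ever later and in smaller amounts. Condensate building up in the lines and filter probably holds it back, so the product seems to yield less than it does.

Molecular tweezers, compounds that block protein interactions, can cling to the beads used to test them. Good inhibitors are then missed, possibly because their free concentration falls. Both times, an effect of the equipment passes for a property of the sample.

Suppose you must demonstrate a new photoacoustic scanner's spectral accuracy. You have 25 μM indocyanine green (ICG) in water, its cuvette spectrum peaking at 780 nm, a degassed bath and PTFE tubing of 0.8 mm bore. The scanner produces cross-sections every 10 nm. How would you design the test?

Notice how much solid borders this small, dilute sample. Even weak binding could relocate an appreciable share.

| Molecule | Where it lodges | Mistaken verdict |
|---|---|---|
| Nicotine | Probably condensate | The yield is low. |
| Tweezer | Beads | The inhibitor fails. |
| ICG | PTFE wall | The scanner is inaccurate. |

The direction of the last error has to be learned. Adsorbed ICG, apparently aggregated, moves the peak to about 800 nm and evens out the two bands. Unlike delayed nicotine, it can be seen where it sits, as a ring.

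Scan water and two stable standards beside the dye in identical tubes. Use copper and nickel sulfate matched to its peak absorbance; 100 mM copper gives about 1 per centimetre at 810 nm. Examine the images, then measure whole tubes, walls included. Calibrate on copper and judge the scanner by nickel. If nickel matches its cuvette spectrum while ICG alone is ringed and shifted, investigate the container and keep the wavelength settings.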